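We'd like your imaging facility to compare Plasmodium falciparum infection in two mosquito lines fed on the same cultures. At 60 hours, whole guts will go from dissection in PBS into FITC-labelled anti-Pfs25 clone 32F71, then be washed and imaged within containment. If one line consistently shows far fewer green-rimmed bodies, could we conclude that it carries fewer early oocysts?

A low count from a single recognition site always raises the possibility that the site was unavailable. Aggregated proteins, for example, can seem to lack their lipid anchor, probably because it is buried. With 32F71, ookinetes apparently become invisible after paraformaldehyde, which probably alters the epitope.

That failure requires fixation before staining, and your guts go straight from saline to antibody. Pfs25 lies on the parasite surface, and this clone detects early oocysts in just such a preparation.

So yes, a consistent difference would support that conclusion. We'll run it as written, count the bodies on each gut's basal surface, and compare the lines within each feed.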